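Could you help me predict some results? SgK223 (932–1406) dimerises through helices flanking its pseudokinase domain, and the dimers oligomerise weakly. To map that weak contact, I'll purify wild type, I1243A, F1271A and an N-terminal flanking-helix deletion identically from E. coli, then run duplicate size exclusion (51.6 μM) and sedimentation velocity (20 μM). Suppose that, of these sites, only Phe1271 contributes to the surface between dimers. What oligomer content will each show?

Mapping a contact by mutation works most simply when each change removes one interaction and leaves the assembling unit intact. That is reasonable for your two point mutants, but here the unit that oligomerises is itself a dimer, held together by the helices you are cutting into.

Removing the N-terminal flanking helix should therefore give mainly monomers. These still carry Phe1271, so they could in principle pair through it. However, a dimer presents two copies of that surface, allowing multiple contacts or chain growth, while a monomer presents only one. Since the association is already weak with intact dimers, little should survive at these concentrations. The deletion will thus lose oligomers even though the helix contributes nothing directly to the surface between dimers.

The other concern is that reading peak areas as populations assumes that complexes remain intact during separation. Weak oligomers may exchange rapidly, and a column typically dilutes the sample roughly five- to tenfold, taking your 51.6 µM load to around 5–10 µM. Sedimentation keeps the plateau near 20 µM, so it may show more association despite the lower starting concentration. Expect shoulders or shifted boundaries, with exact percentages depending on an affinity you have not yet measured.

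Wild type should be mainly dimer, roughly 105 kDa, with some larger material, and I1243A should look the same. F1271A should remain dimeric with oligomers much reduced or absent. The deletion should be mainly monomer, roughly 50 kDa, and also lack higher oligomers. Two constructs will therefore lose oligomers, but only F1271A maps the weak contact, because it does so while preserving the dimer. Judge each by the mass of its main species as well as its oligomer content, giving more weight to sedimentation.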